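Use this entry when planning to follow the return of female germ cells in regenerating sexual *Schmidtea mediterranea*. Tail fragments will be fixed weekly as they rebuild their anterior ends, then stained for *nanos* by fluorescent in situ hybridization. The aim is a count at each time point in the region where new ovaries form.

1. Include *piwi-1* as a precaution. In day-old hatchlings, about 60% of anteroventral *nanos* cells lack it and are likely not germline. If regenerates share that population, *nanos* alone could mislead.
2. Verify clear *piwi-1* in equally deep neoblasts, because failed staining mimics absence.
3. Measure overlap in several fragments per time point, since the hatchling figure may not transfer.
4. Do not substitute *klf4l*, which misses almost half of hatchling female double positives.
5. Where overlap is nearly complete, keep the *nanos* count. Otherwise, try counting double positives and record the others separately.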